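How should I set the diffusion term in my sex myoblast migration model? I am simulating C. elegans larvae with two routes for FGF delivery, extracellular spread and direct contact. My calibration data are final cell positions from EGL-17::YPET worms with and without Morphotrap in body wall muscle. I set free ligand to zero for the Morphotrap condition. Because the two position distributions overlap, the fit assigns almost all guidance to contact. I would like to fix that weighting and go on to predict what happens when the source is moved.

Don't fix it yet, because the weighting comes from your assumption of zero free ligand. Muscle Morphotrap works for Wnt but captures no visible EGL-17::YPET despite the compatible tag. You have probably fitted two unperturbed conditions, and the predictions would inherit that mistake.

Recalibrate with a sink that binds. Express the receptor isoform EGL-15(5A) in muscle from a single-copy myo-3 transgene, with a separately translated membrane marker. Confirm that tagged ligand appears on muscles near the source only in sink animals. Then quantify background-subtracted ligand within myoblast outlines, using only correctly positioned, stage-matched cells so that distance does not confound uptake.

Divide the sink median by the control median and use that ratio to constrain uptake in the model. Treat it as approximate, since cells that arrived may be the least depleted. Expect about half the myoblasts to be misplaced, mostly posteriorly. The others still receive some ligand, so they are not evidence for contact guidance. For a condition without dispersal, use membrane-tethered EGL-17, which gives fully penetrant defects.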